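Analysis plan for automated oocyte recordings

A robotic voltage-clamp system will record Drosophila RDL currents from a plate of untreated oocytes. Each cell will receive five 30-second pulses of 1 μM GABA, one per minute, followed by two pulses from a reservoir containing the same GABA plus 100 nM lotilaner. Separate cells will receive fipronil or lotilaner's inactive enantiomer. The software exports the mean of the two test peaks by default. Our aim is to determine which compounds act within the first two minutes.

A report based on the default export could wrongly call lotilaner inactive. This allosteric antagonist can potentiate on first contact, so we expect a first peak around 130% of control and a second around 70%. Their mean would look like no effect.

We will therefore disable averaging and analyze each pulse separately. For both peak and end-of-pulse current, we will calculate 100 × test current / corresponding current in the fifth control pulse. Values above 100% will be retained, and we will not fit a curve that can only decline.

Cells will qualify if their baselines are stable and the fluid-handling log shows no earlier drug exposure. We will confirm that the GABA concentration is around EC10 or below. Fipronil should inhibit from the first pulse, while the enantiomer, checked for chiral purity, should remain within about 10% of control.

Because support for the overshoot is narrow, we will verify it in the raw traces. Potency will come from other cells, preincubated for about 75 seconds per concentration and tested near the GABA EC50.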